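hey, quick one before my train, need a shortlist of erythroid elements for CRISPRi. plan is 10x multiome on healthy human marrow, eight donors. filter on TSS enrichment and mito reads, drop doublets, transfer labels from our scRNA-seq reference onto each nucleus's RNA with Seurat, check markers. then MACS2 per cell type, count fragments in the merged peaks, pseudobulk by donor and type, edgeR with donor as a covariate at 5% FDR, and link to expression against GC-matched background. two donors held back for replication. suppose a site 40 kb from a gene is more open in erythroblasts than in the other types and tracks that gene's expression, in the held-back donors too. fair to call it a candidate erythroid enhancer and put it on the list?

Replication in held-back donors guards against chance, but any bias built into the tissue or pipeline would replicate too. What matters is whether such a bias could make an irrelevant site look both erythroid and linked to the gene.

Label transfer is one possibility, since nuclear RNA differs from a whole-cell reference and marrow carries abundant ambient globin RNA. However, erythroblasts have a broad, distinctive expression programme, Seurat uses many genes, and markers are being checked. Confusion between neighbouring erythroid stages would hardly affect this claim, while mixing with other lineages would usually weaken the contrast. Because labels come from RNA, the accessibility difference is also not created by clustering on the peaks being tested.

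Late erythroblasts condense their chromatin and lose many accessible sites, so a site that merely stays open could gain apparent signal after normalisation. That could inflate some effects, but edgeR's usual scaling absorbs much of the compositional shift, and a distal site that remains open while its putative target is preferentially expressed is still worth testing. Quality filters may remove the latest stages, which would mainly cost candidates. Calling peaks per cell type and recounting in the merged set gives every lineage the same intervals.

The strongest concern is the link itself. Across marrow, almost any erythroid peak will correlate with almost any erythroid gene, and neither GC matching nor new donors removes that shared dependence on lineage. The site might therefore regulate another neighbour, or be a promoter or boundary element. This would undermine a claim of proven regulation, but 40 kb is an ordinary enhancer distance, and CRISPRi is the experiment that tests the dependence. That separation also makes direct spread of repression to the gene's promoter fairly unlikely.

It is fair to call the site a candidate erythroid enhancer and list it, with the plan unchanged. Confidence in that description is high, and the remaining risk, that it does not control this particular gene, is appropriate for a shortlist.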